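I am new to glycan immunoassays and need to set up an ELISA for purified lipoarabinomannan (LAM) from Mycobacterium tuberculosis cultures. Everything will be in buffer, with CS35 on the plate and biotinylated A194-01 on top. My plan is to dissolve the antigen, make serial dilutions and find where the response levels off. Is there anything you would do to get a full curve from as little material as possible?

Yes, deacylate it first. Simply dissolving native LAM leaves you needing some 8 to 10 times more to reach the plateau.

Use 0.25 N NaOH, with two hours at 37 °C as an opening choice, then neutralize and desalt. Compare it with a mock-treated portion at matching recovered carbohydrate. Do so by capture, because direct coating on polystyrene reverses the ranking with CS35.

If the curves overlap, check recovery and look for surviving esters by HSQC NMR, treating again if they remain. If the treated curve plateaus earlier, make that preparation your working antigen.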